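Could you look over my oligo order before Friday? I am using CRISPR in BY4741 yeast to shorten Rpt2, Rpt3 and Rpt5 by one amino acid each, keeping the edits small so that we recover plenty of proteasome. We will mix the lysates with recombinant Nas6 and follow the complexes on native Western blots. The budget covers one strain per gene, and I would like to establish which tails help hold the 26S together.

Change all three repair templates so that each removes the full three-residue HbYX motif. Your yield will be adequate, as each of these strains is viable and retains enough 26S for blotting.

Your present design should expose Rpt3 and Rpt5, but would probably make Rpt2 look dispensable. Its tail needs the complete motif deletion before Nas6 causes detectable dissociation. Even then, expect a fainter response than from the other two. That ranking is qualitative, so run the three mutants beside wild type, each with and without Nas6, and judge it on your own blots.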